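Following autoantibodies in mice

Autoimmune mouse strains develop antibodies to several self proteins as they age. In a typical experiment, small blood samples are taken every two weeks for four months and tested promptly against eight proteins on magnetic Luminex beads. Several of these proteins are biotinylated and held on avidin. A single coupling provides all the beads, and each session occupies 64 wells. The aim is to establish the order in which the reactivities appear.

Such a bead supply is best frozen at −80°C immediately after coupling, loading and blocking, in aliquots sized for one session. One thaw is usually harmless, whereas weeks of refrigeration can inflate some signals and depress others, notably with biotinylated proteins. This could alter the apparent order of onset, and a shared correction factor would not undo it.

The medium is ordinary storage buffer, consisting of PBS at pH 7.4 with 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. For 64 wells at 500 beads each with 25% surplus, each region requires 40,000 beads per aliquot. Aliquots are kept dark, then thawed, resuspended and pooled on the day. None is refrozen.

Tolerance of freezing is known mainly for viral antigens, and the six-month storage limit is provisional. One set is therefore refrigerated and compared with thawed beads after 24 hours, using triplicate dilutions of positive serum. Proteins whose curves separate, or whose CV between conditions regularly exceeds 10%, are coupled fresh instead. Thereafter, freshly thawed control serum on every plate, charted by antigen, reveals slower changes.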